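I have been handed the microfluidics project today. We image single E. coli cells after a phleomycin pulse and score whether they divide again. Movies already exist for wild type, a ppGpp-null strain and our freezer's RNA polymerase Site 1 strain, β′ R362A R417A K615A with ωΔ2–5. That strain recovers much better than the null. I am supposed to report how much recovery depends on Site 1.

I cannot answer until I know the site is dead. Our allele chiefly strips phosphate contacts, so ppGpp might still settle into the guanine pocket, and I could badly underestimate its role. More movies won't fix that. I need β′ K615A I619A D622A Q623A with full-length ω, which removes base recognition. I'll measure radiolabeled ppGpp binding to elongation complexes of both mutants beside wild type, then film the new strain. It should be nearly as sensitive as the null, although that expectation comes from plates and needs checking in our device.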